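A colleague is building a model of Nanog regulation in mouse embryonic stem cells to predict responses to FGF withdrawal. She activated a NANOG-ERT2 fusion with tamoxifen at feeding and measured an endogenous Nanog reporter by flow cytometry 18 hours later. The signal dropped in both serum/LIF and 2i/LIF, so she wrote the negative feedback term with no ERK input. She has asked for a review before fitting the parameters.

Hold off on fitting, because the feedback term assumes that ERK was silent in 2i. The GSK3 inhibitor CHIR99021 brings phosphorylated ERK (pERK) back from roughly 8 hours after feeding, despite 1 µM PD0325901 and even in uninduced cells. More than half of her assay may have run with active ERK. PD alone in serum/LIF keeps pERK down and abolishes autorepression, so her model could predict intact feedback just where it fails.

She should settle the model's structure as follows.

1. Adapt cells for at least two passages to serum/LIF with no inhibitor, 1 µM PD, 3 µM CHIR, or both. PD alone is the deciding condition. Include serum-free 2i if that is her usual medium.

2. Blot pERK and total ERK at about 1, 4, 8, 12, 16 and 24 hours after feeding, with PD and 2i on one membrane. Where pERK returns, titrate each inhibitor with the other fixed to find doses that sustain suppression.

3. Pair induced and uninduced cultures in every medium, since baselines differ. At 18 hours, calculate repression as 1 − (induced/uninduced) from background-subtracted reporter medians, using at least three biological replicates.

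4. Confirm adequate NANOG activation in each medium. Weak inducers and Nanog-low cells repress poorly even without drugs.

5. Cross-check without CHIR, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. Each should remove autorepression.

6. Give the feedback an ERK input if repression disappears under sustained suppression but persists where pERK returns. Keep the present term only if repression survives suppression verified throughout the assay.

Reports from other labs are mixed, so her own blots must establish the timing. Residual ERK is also an inferred cause of the repression in 2i. She can test it by keeping CHIR, removing the rebound with more PD or an ERK inhibitor, and checking whether repression goes too.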